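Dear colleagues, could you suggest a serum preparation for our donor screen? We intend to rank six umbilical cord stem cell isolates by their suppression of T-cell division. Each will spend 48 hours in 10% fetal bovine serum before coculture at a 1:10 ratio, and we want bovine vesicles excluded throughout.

You will be judging cells after altering what sustains them. When purification removes useful ingredients along with the intended one, the resulting weakness is easily attributed to the cells themselves.

Ultrafiltration at 100 kDa invites that mistake, since it strips out most serum protein, including growth factors. Even at 10%, cord cells can grow more slowly and suppress less within two days, despite normal viability. You might reject good donors.

We suggest precipitating the serum overnight at 4°C with 10% polyethylene glycol (PEG 6000). Spin for 30 minutes at 1,500 × g, and keep and sterile-filter the liquid. Expect similar depletion with roughly fourfold more protein. The modest evidence for preserved growth covers only 5% serum, so either adopt that level or validate yours. In both cases, check 48-hour proliferation against equally diluted untreated serum, and put a PEG-only control in the suppression assay.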